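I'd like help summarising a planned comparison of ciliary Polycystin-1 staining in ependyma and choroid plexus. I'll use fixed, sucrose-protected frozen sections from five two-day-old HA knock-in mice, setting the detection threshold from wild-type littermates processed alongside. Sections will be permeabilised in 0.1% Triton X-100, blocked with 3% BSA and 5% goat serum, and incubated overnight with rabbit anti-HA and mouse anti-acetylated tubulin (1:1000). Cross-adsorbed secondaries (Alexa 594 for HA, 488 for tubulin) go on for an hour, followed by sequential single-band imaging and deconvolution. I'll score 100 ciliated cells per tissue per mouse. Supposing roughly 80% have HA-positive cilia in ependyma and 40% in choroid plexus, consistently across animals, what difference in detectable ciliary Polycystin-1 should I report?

My first thought is that acetylated tubulin is very bright, and ependymal cilia could carry more of it than choroid plexus cilia. Any leakage into the HA channel would then be unequal and would not cancel between tissues. To create this gap, though, it would have to push about 40% of ependymal cells over threshold. Well-separated dyes, sequential single-band imaging and cross-adsorbed secondaries make that unlikely. Wild-type cilia also carry the same counterstain, so residual leakage or cross-reaction is already included in the threshold. I would just confirm that both wild-type tissues fall below it.

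I also wonder whether a cell has the same chance of being scored positive in each tissue. Cilia differ in number and length, and ependyma is still maturing at two days, so cells with more ciliary membrane could be easier to detect. That could matter considerably for a claim about protein per cilium. Here, however, the endpoint is the fraction of ciliated cells with detectable signal, and that description holds whether the difference comes from more cilia or more protein in each.

I would report that ciliary HA-tagged Polycystin-1 was detectable in about 80% of ciliated ependymal cells and 40% of ciliated choroid plexus cells at postnatal day two. That is a difference of about 40 percentage points, or twice the frequency, consistent across five mice. I would show the paired values for each animal and word it as detection frequency, since it does not measure protein abundance.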